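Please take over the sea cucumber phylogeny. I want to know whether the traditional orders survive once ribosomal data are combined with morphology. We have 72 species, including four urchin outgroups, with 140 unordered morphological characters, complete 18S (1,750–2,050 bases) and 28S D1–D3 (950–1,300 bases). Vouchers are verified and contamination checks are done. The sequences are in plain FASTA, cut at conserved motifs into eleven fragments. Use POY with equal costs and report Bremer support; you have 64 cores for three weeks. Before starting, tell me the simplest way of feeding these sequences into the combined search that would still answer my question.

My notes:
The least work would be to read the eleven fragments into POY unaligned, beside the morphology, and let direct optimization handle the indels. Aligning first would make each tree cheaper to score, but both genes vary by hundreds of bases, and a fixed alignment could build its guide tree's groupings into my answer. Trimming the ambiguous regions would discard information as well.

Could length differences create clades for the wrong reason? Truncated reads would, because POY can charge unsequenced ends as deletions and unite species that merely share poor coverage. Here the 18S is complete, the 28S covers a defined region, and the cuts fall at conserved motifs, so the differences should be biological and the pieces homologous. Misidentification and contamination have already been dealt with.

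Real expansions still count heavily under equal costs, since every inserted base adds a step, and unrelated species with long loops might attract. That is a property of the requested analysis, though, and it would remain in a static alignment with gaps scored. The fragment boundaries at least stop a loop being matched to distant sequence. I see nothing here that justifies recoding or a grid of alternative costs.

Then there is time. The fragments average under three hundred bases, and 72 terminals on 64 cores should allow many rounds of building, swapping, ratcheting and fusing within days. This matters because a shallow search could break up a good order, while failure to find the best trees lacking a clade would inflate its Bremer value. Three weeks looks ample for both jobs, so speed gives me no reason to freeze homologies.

Independence does give me a reason, though. If nothing is fixed, what decides the homologies? They come from whichever tree wins, and morphology helps choose that tree. Nucleotides can slide to accommodate the traditional orders, so I risk hiding the conflict I was asked to find. Secondary structure can establish most homologies without relying on either morphology or a guide tree.

I will tell them that I'll align to structural templates, load the confident regions as prealigned, and leave only ambiguous regions unaligned, with different helices in separate fragments. Morphology joins these at equal costs for the tree and Bremer searches. Some room for bias remains in the unaligned pieces, so I will compare the result with a molecules-only run before saying that any order survives.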